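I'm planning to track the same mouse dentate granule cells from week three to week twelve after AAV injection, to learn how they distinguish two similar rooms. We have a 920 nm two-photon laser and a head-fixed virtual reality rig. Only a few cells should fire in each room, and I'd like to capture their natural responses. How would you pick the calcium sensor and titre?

Start from the fact that your sensor will act on these cells for months. Whatever we apply to obtain a reading can move the reading, in controls as well. Pacing cultured heart cells, for example, can hide genetic differences in beat duration, probably by changing the voltage from which each beat starts.

In your case, sparse firing will tempt you towards a sensitive, slow sensor that makes granule cells more excitable. Extra active cells could blur the two rooms, and you might conclude that the dentate separates them poorly.

Strong expression of GCaMP6s or jGCaMP8s there can cause generalized seizures, typically at weeks 6–8, so let that risk decide. Use GCaMP6f, which rarely does this, at the lowest usable titre from a twelve-week pilot with implants. Give pilot mice and GFP controls 24–48 hours of EEG, EMG and video weekly. If a slow sensor proves essential, include a fiftyfold dilution. That nearly eliminates GCaMP6s seizures, but you must establish whether it still images well.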